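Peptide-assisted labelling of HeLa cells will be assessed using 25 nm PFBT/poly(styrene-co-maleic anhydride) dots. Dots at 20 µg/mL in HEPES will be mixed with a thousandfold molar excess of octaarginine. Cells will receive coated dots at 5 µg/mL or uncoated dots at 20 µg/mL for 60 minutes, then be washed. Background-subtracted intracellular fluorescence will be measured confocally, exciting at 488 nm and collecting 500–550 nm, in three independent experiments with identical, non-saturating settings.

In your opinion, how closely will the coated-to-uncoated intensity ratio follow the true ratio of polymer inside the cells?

If your ratio came out wrong despite identical settings and background subtraction, the hidden step would probably be the assumption that a given mass of polymer is equally bright in both conditions. The positive coat could conceivably shift the spectrum relative to your fixed channel. However, PFBT's absorption and emission arise from chains packed within the particle, while octaarginine binds carboxylates at the surface and has no visible chromophore. The bands are broad, so even though your window cuts through the emission band, a shift of a few nanometres would change the signal by only roughly ten percent. A twofold error would need a shift of tens of nanometres or strong quenching, and neither is likely from this peptide. Clustering or endosomal acidity should also matter little, because the polymer is already densely packed and its fluorescence is fairly insensitive to pH.

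The other candidate is coated dots that survive washing on the outside of the membrane and get counted as internal. Cationic particles do stick, and this would be a serious concern for a whole-cell measurement. Here, though, you are measuring intracellular signal confocally, and an hour allows substantial endocytosis. Sections through the cell body can separate the surface rim from internal puncta, leaving a modest contribution from thin cell edges.

I would expect the intensity ratio to follow the true intracellular polymer ratio closely, roughly within 10–20%, provided the uncoated signal is clearly above background. The unequal doses do not disturb that correspondence, because fluorescence reports the polymer that actually entered. Report it as coated dots at 5 µg/mL relative to uncoated dots at 20 µg/mL, since converting it to an equal-dose enhancement would additionally assume that uptake is linear with concentration.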